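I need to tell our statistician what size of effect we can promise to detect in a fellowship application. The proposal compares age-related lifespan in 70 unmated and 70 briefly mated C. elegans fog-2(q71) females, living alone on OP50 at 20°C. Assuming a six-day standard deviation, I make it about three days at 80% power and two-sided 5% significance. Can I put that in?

Expect nearer four and a half days. Over half of unmated females are lost to vulval rupture, and about half of mated ones to internal hatching, leaving 40–45%, or roughly 30 age-related deaths per group. The detectable difference is about 4 × standard deviation / √deaths.

Three days requires 64 deaths, and therefore 64/0.40 = 160 females per group. Request that number. Since losses differ between labs, also write in an initial pilot of about 30 per group, followed until death, and use it to set final numbers with a margin.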